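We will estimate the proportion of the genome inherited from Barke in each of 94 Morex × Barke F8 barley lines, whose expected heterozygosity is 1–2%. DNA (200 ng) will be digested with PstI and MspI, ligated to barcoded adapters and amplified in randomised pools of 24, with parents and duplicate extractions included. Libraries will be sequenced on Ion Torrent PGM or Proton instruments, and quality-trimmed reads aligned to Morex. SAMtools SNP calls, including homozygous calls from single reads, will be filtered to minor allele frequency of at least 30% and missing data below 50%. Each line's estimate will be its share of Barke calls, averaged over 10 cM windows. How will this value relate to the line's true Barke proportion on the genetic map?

Each value will be read as a direct estimate of the line's Barke share of the genetic map. Values should centre near 50%, with real differences between lines, and averaging by 10 cM window prevents marker-dense regions from dominating.

Semiconductor sequencing errors could undermine this if they often turned one parental allele into the other, particularly in single-read calls. However, the characteristic errors on both PGM and Proton are insertions and deletions in homopolymers, whereas we score substitutions. Sporadic false SNPs will rarely reach a 30% minor allele frequency, and at a real SNP an error must produce the other parent's particular base. Even a rough 1% miscall rate would move a line's estimate by at most about one percentage point, and by less when errors run in both directions. Any difference between instruments would be smaller still, and the parents and duplicates will show the actual error rate.

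Single reads are also adequate because the lines are 98–99% homozygous. At the remaining sites, a read samples either allele about equally, giving the correct half contribution on average. Missing calls cost little because linked markers within a window carry largely the same information.

The direct reading therefore holds. Each estimate should closely track the line's true Barke proportion, to within roughly a few percentage points, on either instrument.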